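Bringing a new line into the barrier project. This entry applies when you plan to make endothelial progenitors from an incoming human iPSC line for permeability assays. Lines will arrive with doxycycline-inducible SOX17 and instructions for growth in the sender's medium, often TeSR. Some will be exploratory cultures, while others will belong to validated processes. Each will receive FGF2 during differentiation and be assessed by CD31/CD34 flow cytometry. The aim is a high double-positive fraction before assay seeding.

1. Decide on the maintenance medium before tuning induction. In H9 embryonic cells, E8 maintenance yields about 90% CD31+CD34+ cells and TeSR yields less, so induction settings alone do not determine purity.
2. Transfer exploratory cultures to E8 for several passages, starting with three as a working figure. A gain in an iPSC line is only a prospect, but the price is small.
3. For a validated line, split one culture into E8 and the sender's medium for about three passages. This lets you look for a benefit before taking on revalidation.
4. Induce the pair at matching density, with at least 500 ng/mL doxycycline for four to five days and 25 ng/mL FGF2 from the day 2 replating. Identical handling isolates the effect of the earlier medium.
5. Read CD31 and CD34 together on days 5 and 8 in each of three runs. CD34 alone can count cells that lack CD31, and repeats expose run-to-run variation.
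6. If the sender's medium performs just as well on your harvest day, retain it and spare the revalidation. If it does not, adopt E8.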